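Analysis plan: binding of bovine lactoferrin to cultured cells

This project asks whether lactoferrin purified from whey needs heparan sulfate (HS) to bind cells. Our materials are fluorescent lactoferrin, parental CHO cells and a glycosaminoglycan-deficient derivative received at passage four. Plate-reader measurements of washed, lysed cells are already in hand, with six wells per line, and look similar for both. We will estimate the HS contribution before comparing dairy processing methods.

The natural first analysis is to compare the two means and read a match as HS independence. We will defer that reading, because HS-producing cells can take over a low-passage mutant within weeks. With a parent-like fraction f, the observed difference equals (1 − f) times the true one. Lysates conceal this mixture, and extra wells only reproduce it. Its frequency and origin are poorly documented, so we will test our stock directly.

1. The deciding measurement will be HS staining at the passage used for binding. After trypsinisation, both lines will recover in medium for about an hour before staining with 10E4 and a viability dye. We will inspect flow histograms and estimate f from live mutant cells exceeding the secondary-only control.

2. A mixed culture will be subcloned at 0.5–1 cell per well. We will confirm single colonies by microscopy, stain about twenty, and retain one negative clone and one positive sibling.

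3. Both will be frozen promptly and restained alongside every experiment.

4. Lactoferrin binding will be measured on ice by flow cytometry. Using medians, glycosaminoglycan-dependent binding will be calculated as (positive clone with ligand − positive clone unstained) − (negative clone with ligand − negative clone unstained).

5. Heparin or HS will be added together with lactoferrin, initially at 0.03–3 µg per 100,000 cells, with hyaluronan as the unsulfated comparator. Selective inhibition will support recognition of sulfated glycosaminoglycans. Absent inhibition will not exclude it, since weak binders may show little competition.

Lactoferrin is cationic, so some binding to negative cells may persist. We will label this HS-independent, as the stain does not assess other glycosaminoglycans, sialylated glycans or sulfated lipids.

Equal binding will count as support for HS independence under our conditions only if it exceeds assay background, the mutant is uniformly negative and the parent is positive. The existing measurements lack matching stains and will be reported as inconclusive.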